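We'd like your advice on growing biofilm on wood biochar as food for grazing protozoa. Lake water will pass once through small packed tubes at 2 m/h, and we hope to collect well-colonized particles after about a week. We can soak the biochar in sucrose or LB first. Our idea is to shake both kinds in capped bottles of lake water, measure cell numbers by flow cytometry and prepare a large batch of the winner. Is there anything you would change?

A quick bottle result could have you discard the soak that works best in your tubes. That reversal occurs with activated carbon in groundwater: LB leads in mineral-limited flasks, yet sucrose gives severalfold more early biofilm in once-through columns. Whether biochar in lake water behaves likewise is unknown, so make the choice in the tubes at 2 m/h.

Prepare replicates of unloaded biochar, LB, sucrose, and sucrose with trace nitrogen and phosphorus in the feed. As a starting recipe, shake washed, dried particles in sterile 5.9 g/L sucrose, at 4 mL per gram, for 24 hours at room temperature and 150 rpm. Handle the LB batch alike, and shake all batches in sterile purified water for 24 hours before packing.

On days four and eight, count effluent and attached cells. Sonicate 1 g of wet biochar in 10 mL water for 30 seconds, stain with SYBR Green I and express the cytometer counts per dry gram.

Scale up plain sucrose if it leads, supplemented sucrose if it needs the nutrients to lead, and LB if it beats both.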